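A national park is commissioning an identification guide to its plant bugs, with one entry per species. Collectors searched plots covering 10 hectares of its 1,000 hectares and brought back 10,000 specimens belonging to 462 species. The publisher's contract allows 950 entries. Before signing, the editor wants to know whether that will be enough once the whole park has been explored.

The answer depends on the upper limit for park richness, which follows from how specimens accumulate.

1. Under a logseries, the expected number of species with k specimens in area a is αxᵏ/k, where α measures diversity, x = a/(a + ω) and ω is an area scale. Check that singletons are about twice as numerous as doubletons, and run a chi-squared test.

2. Summing gives s = α ln(1 + a/ω) species and n = αa/ω specimens. Therefore s = α ln(1 + n/α), which yields α ≈ 100 and ω ≈ 0.1 hectare.

3. The full area A holds S = α ln(1 + A/ω), about 920 species. Each is detected with probability p = s/S, leaving U = S − s, about 460, unseen.

4. Chance variation in the unseen number contributes variance of about U. Also, α is estimated, with variance about α/(s/α − x), and U changes with α at the rate U/α − X + x, where X = A/(A + ω). Together these give:

   Var(S) ≈ U + (U/α − X + x)²α/(s/α − x).

5. Here that is about 460 + 580, so the standard error is 32 and the 95% interval runs from roughly 860 to 985.

6. To verify it, repeatedly draw richness from Binomial(S, p), assign abundances with probability proportional to xᵏ/k, and refit. About 95% of intervals should cover S.

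Step 4 decides the matter. Fisher's variance for a species count approaches α ln 2 and, evaluated at park size, takes no account of 99% going unsearched. Its standard error of about 8 is four times too small and would make 950 entries look safe.

The editor should negotiate room for about 1,000. Even that is conditional on the logseries holding across the park. Clumping is not modelled, and field validation extends only to doubling the sampled area.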